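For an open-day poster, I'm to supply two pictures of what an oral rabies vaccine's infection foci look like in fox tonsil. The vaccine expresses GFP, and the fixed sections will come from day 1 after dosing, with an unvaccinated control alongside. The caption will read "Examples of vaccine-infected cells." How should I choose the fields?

Would searching by green mislead me? It could if I were totalling infected cells, especially on days 2 and 3, when the signal looks, by eye at least, to favour viral nucleoprotein and some antigen-positive cells lack detectable GFP.

But these are day 1 illustrations, when green cells carry nucleoprotein too, and the caption makes no claim to show every infected cell. An overlooked cell changes nothing. I'll set the exposure against the unvaccinated section, browse in the GFP channel and photograph two clear foci.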